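Dear student,

Seeing photosynthetic rates plateau as EDTA strips ATP synthase from cyanobacterial membranes, you might conclude that nothing more can be gained. Actually, EDTA also removes light-collecting antennae, cancelling much of the benefit in dim light.

A myosin pulldown can similarly omit calmodulin, although the working motor carries it. It probably washes off while a tighter partner holds on. Both preparations lose something that nobody meant to remove, which brings me to your schedule.

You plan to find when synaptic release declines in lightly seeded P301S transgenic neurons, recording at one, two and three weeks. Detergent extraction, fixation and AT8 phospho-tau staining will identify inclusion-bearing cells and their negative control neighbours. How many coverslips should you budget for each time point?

Your numbers depend on controls chosen after a treatment that removes weakly held material. Inclusions persist like the tight partner, while early pathology can vanish like the antennae. If half your controls are equally impaired, the difference halves, demanding roughly four times the sample.

Extraction can hide widespread seed-induced staining, and you can't add it back. Since labs' results differ, pilot each age before budgeting, fixing seeded and unseeded cultures in detergent-free 4% paraformaldehyde. Where AT8 separates them, classify without extraction, score early pathology separately, and budget from how many negative cells remain. Where it is high regardless, use MC1, pFTAA or extraction without an early class. Reserve unseeded P301S coverslips at every age to test the neighbours against.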